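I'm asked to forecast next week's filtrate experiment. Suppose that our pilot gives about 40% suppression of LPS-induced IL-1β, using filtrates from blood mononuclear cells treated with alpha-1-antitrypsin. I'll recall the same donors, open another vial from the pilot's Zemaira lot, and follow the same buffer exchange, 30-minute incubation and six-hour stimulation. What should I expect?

I'm carrying an effect size from one experiment into another, which can fail when supposedly equivalent materials have different histories. Virus stocks matched for infectious dose can grow differently, probably because one has accumulated defective particles.

For this protein, the history that matters is purification. Suppression tracks the free Cys232 thiol, its likely cause, so Zemaira, made with a reducing step, works where thiol-poor Prolastin does little. With ATP as the trigger, the order flips. A new product would therefore call for a thiol measurement before any forecast.

But that trouble requires a change of material or assay, and my vial comes from the very lot used in the pilot, handled identically and tested against the same stimulus. This is the case that a pilot is good for. I'll expect about 40%, within the pilot's uncertainty, and run the experiment as planned.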